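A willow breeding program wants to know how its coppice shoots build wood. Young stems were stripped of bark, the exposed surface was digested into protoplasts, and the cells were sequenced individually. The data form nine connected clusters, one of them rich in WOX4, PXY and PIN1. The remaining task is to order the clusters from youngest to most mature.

Consider what reached the tube. Most cambial initials left with the bark, yet some cluster must still rank highest for cambial markers. Differentiating rays can express all three, so that cluster may be an endpoint. Because rays cross young xylem, in situ staining could falsely confirm it as the origin.

Identity therefore needs independent evidence. Sequence microdissected willow rays, vessels and fibers, and label clusters where whole-transcriptome correlation and shared upregulated genes agree. Then order development toward those endpoints.

This reasoning comes from poplar, and labs disagree, so check whether willow's marker signal follows rays in tangential sections.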